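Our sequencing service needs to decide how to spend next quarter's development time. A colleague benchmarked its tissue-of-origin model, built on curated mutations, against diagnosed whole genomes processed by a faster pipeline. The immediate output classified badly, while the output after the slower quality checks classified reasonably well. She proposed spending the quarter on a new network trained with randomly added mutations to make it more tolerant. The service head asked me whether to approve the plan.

The customary response is to build a more tolerant model, but adding random mutations assumes that the harmful errors are scattered. Most of the loss may instead come from one false substitution repeated in one context, which random additions would not imitate. Attention networks, count-based networks and random forests can all degrade on unfiltered calls.

I recommend holding approval until she has located the damage. Using the existing files, she should compare trinucleotide profiles of discarded, retained and training calls within each diagnosis, pick the classes inflated across diagnoses, and look for surrounding repeats. She should then omit each candidate's discarded calls in turn, keeping the current model, and express the improvement as a fraction of the improvement from all quality checks. Fresh tumours and an equally large removal from other classes provide confirmation.

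That fraction can approach four-fifths, although it is not established across pipelines. If one artefact dominates, the time is better spent tracing and fixing its source. Either way, the plan must retain full filtering for patient reports, because a targeted fix leaves some loss behind.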